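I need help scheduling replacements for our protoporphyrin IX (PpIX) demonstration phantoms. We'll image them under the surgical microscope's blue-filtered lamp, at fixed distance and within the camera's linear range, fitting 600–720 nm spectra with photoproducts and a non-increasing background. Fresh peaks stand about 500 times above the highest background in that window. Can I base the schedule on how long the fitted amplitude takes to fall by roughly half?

Most people would ask about saturation with such bright samples, but you are within the linear range. The other candidate is the one-way restriction on your background, because a component that a model cannot represent gets charged to those it can.

Your lamp may well supply such a component. Leaked white light can make the background rise, which is why faint PpIX needs a slope of either sign and a detection test at each pixel.

To change your schedule, though, the misfit would have to be an appreciable fraction of the peak. Even at replacement time, your peak will be about 250 times the entire background. Mishandling all of that background would shift the amplitude by something on the order of a percent or less. Keep your analysis, find the approximate halving time, and replace the phantoms at that interval.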